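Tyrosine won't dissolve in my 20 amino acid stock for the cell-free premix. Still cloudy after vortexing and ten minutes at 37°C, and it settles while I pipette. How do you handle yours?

Leave tyrosine out of the main stock and add it separately. It dissolves to only about 2.5 mM at neutral pH, so more warming won't solve this.

- Make a 50 mM stock (9 mg/ml), adding KOH dropwise until it clears, around pH 11 to 12. Freeze it in small aliquots.
- Add it last, to give 1 to 2 mM in the reaction. Check the pH on a mock mix, and note that it can precipitate again in a concentrated premix.
- Your present stock is still usable as a suspension, as many labs do. Vortex immediately before every withdrawal, use a wide-bore tip, and don't spin or filter it, since that removes the tyrosine.

If replicates scatter with the suspension, switch to the separate stock.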